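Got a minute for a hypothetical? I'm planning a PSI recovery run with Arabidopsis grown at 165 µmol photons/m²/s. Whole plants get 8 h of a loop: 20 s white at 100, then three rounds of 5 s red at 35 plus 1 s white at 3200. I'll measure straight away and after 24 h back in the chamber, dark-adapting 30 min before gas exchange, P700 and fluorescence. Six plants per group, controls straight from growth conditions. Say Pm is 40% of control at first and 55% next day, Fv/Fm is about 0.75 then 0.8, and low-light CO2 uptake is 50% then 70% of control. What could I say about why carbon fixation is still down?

Let's line up the recoveries. Oxidisable PSI goes from 40% to 55%, CO2 uptake goes from 50% to 70%, and Fv/Fm returns almost to normal. That fits the treatment, because the dim intervals build little protection before each flash floods PSI with electrons.

Could the flashes also damage PSII? Somewhat, as 0.75 suggests. But 0.80 against a typical 0.82 or 0.83 is only a few percent loss in maximum efficiency, far short of explaining a 30% fixation deficit.

Could the handling mislead us? Dark adaptation closes stomata and deactivates Calvin cycle enzymes, but controls share it, and steady-state readings remove the induction lag. The loop averages only about 320 µmol photons/m²/s, so lasting heat or drought stress is unlikely, and low-light CO2 demand is small anyway. Respiration does magnify percentage changes in net uptake, so we shouldn't expect uptake to track Pm exactly.

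We can reasonably say that fixation remains low mainly because PSI recovers slowly and still restricts electron transport in low light, after PSII has largely recovered. That is a well-supported inference, though it needn't hold at saturating light, where the remaining PSI centres can turn over faster.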